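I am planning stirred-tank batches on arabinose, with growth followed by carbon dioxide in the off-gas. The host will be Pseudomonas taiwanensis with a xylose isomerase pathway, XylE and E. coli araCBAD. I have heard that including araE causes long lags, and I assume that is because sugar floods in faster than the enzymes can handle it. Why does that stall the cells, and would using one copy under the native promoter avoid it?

One native copy is already enough to cause the problem. In that background, araE gives long lags on arabinose that vary between clones, while growth on glucose looks normal. Without it, the cells start promptly on the uptake they already have.

The responsible gene is much better established than the mechanism. Your flooding idea is possible, but the stronger candidate is that arabinose induces a harmful amount of the AraE protein itself. Removing the gene would cure either, so that cure does not distinguish them, and neither would a late carbon dioxide rise. Such a rise can also come from araE mutants, which a single batch is enough to select.

You can choose a strain without settling the mechanism. Labs do not all see the same behavior, so before booking the reactors, grow a minimum of two clones with araE alongside two without at your batch concentration. Allow up to a week, and score onset separately from growth rate. Unless araE wins that comparison, inoculate your tanks with the strain carrying only natively regulated araCBAD as its arabinose module.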